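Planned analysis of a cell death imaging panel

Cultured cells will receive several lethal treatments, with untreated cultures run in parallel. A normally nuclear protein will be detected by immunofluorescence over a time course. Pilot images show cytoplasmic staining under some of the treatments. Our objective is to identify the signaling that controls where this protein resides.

Cytoplasmic staining arises when a protein is selectively relocated or when nuclear contents escape more broadly, and the route can change with the death stimulus. Grouping all positive treatments could therefore suggest a common pathway that does not exist.

Every condition will include a similarly sized nuclear paralog, matched for cell type, labeling and timing before rupture. We will compare each protein's background-corrected cytoplasmic fraction with untreated replicates. Treatments moving only the target will advance to pathway testing. Those moving both will be classed as not target-specific, and those lacking usable paralog images as untested.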